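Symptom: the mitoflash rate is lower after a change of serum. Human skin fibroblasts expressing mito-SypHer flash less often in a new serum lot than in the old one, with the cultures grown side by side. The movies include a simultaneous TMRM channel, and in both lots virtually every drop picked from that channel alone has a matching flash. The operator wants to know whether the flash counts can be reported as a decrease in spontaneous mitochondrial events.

The likely explanation is a real decrease, and the usual comparison of flash rates is appropriate.

A low count is ambiguous when mitochondria may be depolarizing without alkalinizing, as can happen after OPA1 loss or during apoptotic stress. Flash rate is the depolarization rate multiplied by the share of depolarizations that give a pH response. In this case, the drops were found independently of SypHer, and nearly all of them flash in both sera. That share is therefore close to one, and the flash counts track the underlying events.

Complete the routine analysis as follows.

1. Confirm from the acquisition records that both groups were imaged at 37°C, with matching illumination and at least one frame each second.

2. Apply the same noise-based detection rule to all movies. Score connected regions that brighten simultaneously as single events, and discard changes caused by drift out of focus.

3. Convert each cell's tally to flashes per minute. Retain cells that never flashed, because removing them inflates the average.

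4. Check that similar amounts of each cell were in view. A smaller sampled area contains fewer events.

5. Compare the lots across at least three independent experiments, and give the difference with its uncertainty. Do not treat flashes from one cell as independent replicates.

6. If the difference holds, report that spontaneous events are less frequent in the new serum, and mention the agreement between channels. This does not identify which serum component is responsible.

No further imaging is needed to interpret the existing counts. For ongoing projects, keep each comparison within one serum lot so that the change is not mistaken for a treatment effect.

Findings on how closely the two signals agree are mixed across laboratories. Your movies settle the matter for these cultures, but check the agreement again when you move to another cell line or treatment.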